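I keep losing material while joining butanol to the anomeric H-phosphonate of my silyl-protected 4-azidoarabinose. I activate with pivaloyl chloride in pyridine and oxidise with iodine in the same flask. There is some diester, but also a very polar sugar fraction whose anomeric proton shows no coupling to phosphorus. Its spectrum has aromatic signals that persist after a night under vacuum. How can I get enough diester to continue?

Spectra like these arise when pyridine attacks the anomeric carbon and expels the activated phosphorus group. Your polar fraction is probably the N-glycosyl pyridinium salt. Replace pyridine in both stages with 2,6-lutidine, which is too crowded to attack readily. Stir the sugar in it with five equivalents of butanol and 4.5 of pivaloyl chloride until ³¹P NMR shows complete coupling, usually the next day. Cool to 0 °C and give it an hour with iodine (1.5 equivalents) in 50:1 lutidine/water. Plan on recovering about 40%, although the advantage over pyridine remains unmeasured.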